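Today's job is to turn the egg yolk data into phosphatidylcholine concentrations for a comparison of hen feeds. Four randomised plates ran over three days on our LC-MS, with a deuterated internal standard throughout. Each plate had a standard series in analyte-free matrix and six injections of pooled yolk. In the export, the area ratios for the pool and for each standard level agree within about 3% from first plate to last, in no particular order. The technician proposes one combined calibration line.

Is there anything against a combined line? There would be if the response had shifted as the days passed. That can happen despite a co-eluting labelled standard, most often with sphingolipids, and then each sample has to be converted using the curve run closest to it. I would see it as the same standards giving different ratios on later plates, or the pool creeping or jumping.

Here, identical material gave practically identical ratios across all three days and at every level. The slope was therefore steady, and the pool shows that it also held between series. Four separate lines would only be four noisier estimates of the same relationship.

I will go with the technician's proposal. All the standards enter one fit of R = a + bC, weighted 1/C, with R the area ratio and C the concentration. After the usual checks on linearity and back-calculated standards, I will compute (R − a)/b for each extract, allow for dilution and yolk mass, and pass the table on for the feed comparison.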